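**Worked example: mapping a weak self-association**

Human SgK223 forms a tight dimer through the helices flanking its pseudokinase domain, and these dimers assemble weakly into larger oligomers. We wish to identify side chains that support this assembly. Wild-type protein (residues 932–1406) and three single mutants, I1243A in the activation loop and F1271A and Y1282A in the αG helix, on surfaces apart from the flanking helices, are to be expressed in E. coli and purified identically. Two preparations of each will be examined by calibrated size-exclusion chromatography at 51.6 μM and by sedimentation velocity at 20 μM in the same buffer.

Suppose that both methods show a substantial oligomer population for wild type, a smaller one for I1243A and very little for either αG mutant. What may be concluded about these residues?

I start from what each substitution does. It removes most of one side chain, and the population of oligomers falls. The simple reading is that those side chains help the dimers assemble, so I ask what else could give that pattern.

Could the mutations unfold the domain or break the underlying dimer? Removing an aromatic side chain can destabilise a protein, but these are single changes on surfaces away from the helices that hold the tight dimer together. Serious misfolding would tend to cause poor recovery or aggregation, and loss of the dimer would give a more slowly sedimenting monomer. Both methods would reveal such changes in the runs already planned. A small local rearrangement remains possible, especially in the activation loop, but it would affect how a residue supports assembly without changing the conclusion that it does.

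Could the apparent loss come from the measurement? A weak oligomer dissociates as it is diluted on a column, and elution also depends on shape and interactions with the resin. However, the proteins are compared at matched concentrations within each method, and sedimentation velocity gives the same ranking without a resin. The methods need not give identical oligomer fractions at 51.6 and 20 μM. It would take a large concentration error, repeated across preparations, to nearly erase a substantial population, and I see no reason to expect one.

I conclude that F1271 and Y1282 are each important for the assembly of dimers into larger oligomers, while I1243 makes a smaller contribution under these conditions. This implicates the αG helix as a major part of the association surface, with support from the activation loop. The results do not identify the partner surface or prove that each residue touches it directly, and the αG mutants might still associate at higher concentrations.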